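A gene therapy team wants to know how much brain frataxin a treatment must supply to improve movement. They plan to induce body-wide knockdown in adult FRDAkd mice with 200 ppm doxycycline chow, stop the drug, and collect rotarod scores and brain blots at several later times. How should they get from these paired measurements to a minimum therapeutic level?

Every point collected after withdrawal reflects two changes, less knockdown and less drug. These mice can move better with brain frataxin near a quarter of normal and heart and muscle scarcely replenished.

Write performance as F(P, D), where P is the set of tissue frataxin levels and D is drug exposure. Withdrawal measures F(P₁, off) − F(P₀, on), which equals

[F(P₁, on) − F(P₀, on)] + [F(P₁, off) − F(P₁, on)].

The first bracket is the protein's effect. The second is the effect of removing the drug from a still-deficient animal, which wild-type controls cannot supply. A threshold fitted to withdrawal data assumes that this unknown term is zero, and also ignores frataxin returning in liver.

To isolate the protein's effect, hold D fixed by giving an shRNA-resistant transgene or empty vector while doxycycline continues. Because laboratories obtain differing results, also blot brain, heart, muscle and liver when withdrawn mice first improve, against continued-knockdown and wild-type tissue.

The team should leave the minimum unset until on-drug restoration shows a benefit, and estimate it from those animals.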